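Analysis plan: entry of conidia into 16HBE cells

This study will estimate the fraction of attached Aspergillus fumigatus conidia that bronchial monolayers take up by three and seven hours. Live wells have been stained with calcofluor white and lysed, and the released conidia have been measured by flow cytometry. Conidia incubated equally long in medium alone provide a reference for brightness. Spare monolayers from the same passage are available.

Uptake will be determined by position. Epithelial coculture can leave external conidia weakly stained, so even a time-matched, cell-free gate can greatly inflate uptake. We will infect spare monolayers with prelabeled conidia, fix at both times, label membranes with fluorescent wheat germ agglutinin, and collect confocal z-stacks spanning whole cells. Only conidia fully enclosed in orthogonal views will qualify as internal. The endpoint will be 100 × internal / (internal + surface-bound). Because the staining error is poorly characterized across cell lines, we will check our flow estimates against these counts.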